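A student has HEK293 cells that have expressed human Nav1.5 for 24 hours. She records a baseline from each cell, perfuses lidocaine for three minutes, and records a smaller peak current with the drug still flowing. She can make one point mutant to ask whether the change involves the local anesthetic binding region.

Peak current is I = N × P × i, the product of surface channel number, open probability and unitary current. Day-long drug exposure can raise N. Mexiletine's chronic enhancement survives F1760A, so that question calls for Y1767A first.

Here, three minutes of perfusion leaves N essentially constant. The decrease therefore reflects acute block, whose main determinant is F1760. Make F1760A as usual. Calculate block = 1 − I(drug)/I(baseline) for mutant and wild type at matched concentration, pulsing and inactivation. Weaker block in the mutant supports involvement of the region.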